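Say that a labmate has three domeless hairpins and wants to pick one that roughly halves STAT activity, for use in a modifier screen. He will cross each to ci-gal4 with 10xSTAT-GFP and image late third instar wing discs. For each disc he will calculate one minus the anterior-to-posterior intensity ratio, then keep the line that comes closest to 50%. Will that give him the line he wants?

It could hand him a weaker line than he wants, because his denominator responds to the treatment. JAK/STAT normally limits expression of its ligand, Unpaired. Anterior dome RNAi lifts that limit, and the extra ligand pushes posterior signalling above normal, enough to induce ectopic wing tissue. His ratio counts that posterior rise as anterior loss.

He should add a driver-only cross carrying the reporter, raise it alongside the others, and image everything at the same stage and settings. After subtracting background, he should calculate:

Knockdown = 1 − (anterior intensity with RNAi ÷ mean anterior intensity in driver-only discs).

He should also divide each posterior by the control posterior mean and stain for Nubbin. A brighter posterior or ectopic Nubbin rules out that compartment as a reference.

If the screen needs anterior inhibition without ectopic wing, he should drive truncated Dome (UAS-domeΔCYT) with ci-gal4 at 25 °C instead, confirming that this reputedly milder inhibitor lowers the anterior reporter. Whichever construct he tests, he should choose by its knockdown relative to the separate control discs.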